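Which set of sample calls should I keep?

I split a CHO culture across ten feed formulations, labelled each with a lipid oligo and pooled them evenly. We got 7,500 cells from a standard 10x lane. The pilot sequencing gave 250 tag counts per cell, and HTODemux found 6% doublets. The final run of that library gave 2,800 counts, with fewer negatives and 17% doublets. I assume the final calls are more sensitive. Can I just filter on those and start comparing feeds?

Those additional doublets are probably good cells. Your droplets haven't changed, but HTODemux can increasingly misread singlets once tags are sequenced beyond its best depth. So can GMM-Demux.

Your recovery predicts 7.5 × 0.8% = 6% doublets overall. With ten equal samples, nine in ten pairs carry different tags, so you should see about 5.4%. The pilot was much nearer the mark.

Keep all the reads and feed them to deMULTIplex2 or demux_tags, which I'd favour for anything over about 100 counts per cell. There isn't much evidence on how large this effect gets, so verify it yourself. Randomly keep 0.1%, 1%, 10% and 50% of the tag reads, using three seeds, and compare both callers on matching barcodes, including at full depth. HTODemux drifting ever further above 5.4% is the giveaway.

Then check that your new calls include enough doublets and few unassigned cells. Don't simply pick whichever tool returns the most singlets, because hashSolo and loosened hashedDrops can hide doublets among them. Default hashedDrops can leave usable cells without a label.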